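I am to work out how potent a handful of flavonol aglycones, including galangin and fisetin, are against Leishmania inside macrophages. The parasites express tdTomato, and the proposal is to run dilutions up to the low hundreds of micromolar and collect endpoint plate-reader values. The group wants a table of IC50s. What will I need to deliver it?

Above all, I need microscope time. A red reporter sounds safe, yet galangin and fisetin lift the background from roughly 30 µM and erase the dose response. I could end up calling an active compound inactive. Could I wash or subtract a blank? Neither appears to help, although the evidence there is slim.

So I'll treat infected chamber slides for 48 hours, leave some untreated, stain with Diff-Quik and count amastigotes in 200–500 macrophages per culture. My index is the percentage infected times the amastigotes per infected cell. I'll fit 100 × (1 − treated index/control index) by nonlinear regression. Anything that never reaches half goes down as having an IC50 above my highest dose.

The table also needs CC50/IC50 from matched exposures, because galangin damages macrophages near its IC50 and fisetin damages them before halving the infection.

That 30 µM belongs to L. amazonensis in RAW 264.7 cells with particular filters. I'll check every compound here against vehicle on identically handled uninfected cells, and drop readings wherever it adds appreciable signal relative to the parasites. I'm booking the microscope for the IC50s.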